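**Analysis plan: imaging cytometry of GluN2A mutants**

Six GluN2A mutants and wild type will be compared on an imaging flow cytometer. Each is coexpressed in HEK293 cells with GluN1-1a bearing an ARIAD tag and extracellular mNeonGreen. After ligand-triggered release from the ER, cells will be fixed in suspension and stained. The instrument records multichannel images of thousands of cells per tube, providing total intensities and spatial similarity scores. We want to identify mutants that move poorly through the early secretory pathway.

Released GluN1/GluN2A reaches the HEK293 cell surface by 60 minutes without visibly concentrating in the GM130 compartment. A receptor-to-GM130 similarity score should therefore stay level for exported and retained receptors alike, even with large event counts.

Mutants will accordingly be judged on external labeling. Paired tubes will receive 1 µM ligand or none for 60 minutes, followed by seven minutes in 4% paraformaldehyde. We will label without permeabilization, using anti-mNeonGreen and a far-red secondary, and fix again. Each transfected single cell will be scored as (far-red intensity minus background) divided by native green intensity. Scores will be scaled to released wild type, logged, and analyzed by variant and ligand across independent transfections. They describe delivery and do not isolate ER exit.

Support for the flat Golgi response is narrow, and other groups' findings are mixed. We will verify it on this instrument by tracking wild-type surface labeling and, in permeabilized aliquots, mean receptor intensity inside versus outside the GM130 mask. GluN1/GluN3A, which should become Golgi-enriched between 0 and 30 minutes, will show whether we can detect accumulation.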